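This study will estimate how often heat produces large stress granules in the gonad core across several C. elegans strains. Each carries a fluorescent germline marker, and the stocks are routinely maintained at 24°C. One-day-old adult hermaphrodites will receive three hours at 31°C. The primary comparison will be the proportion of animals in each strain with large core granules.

Large core granules follow this shock in about 90% of normal animals reared at 20°C, but under 10% reared at 24°C, which would obscure strain differences. Do warm-reared worms simply fail to sense heat? Most likely not, since their somatic hsp-16.2 response is intact.

We will therefore raise every group at 20°C from hatching, confirm marker visibility, and image immediately after heating. Cores will be scored blind beside unheated controls, with oocytes recorded separately. Only cohorts reared entirely at 20°C will enter the primary comparison.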